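A PCR test on nasal swabs is meant to find sheep carrying a respiratory mycoplasma. But something in the extracted material, possibly the mass of unrelated DNA, hinders amplification, and diluted samples can expose more carriers than full-strength ones.

Marine chemists face a similar surprise when measuring detergents with dyes. Combining extracts lets negatively charged detergents hide positively charged ones, probably by latching onto them. Both groups, in reaching for more sample, also get more interference.

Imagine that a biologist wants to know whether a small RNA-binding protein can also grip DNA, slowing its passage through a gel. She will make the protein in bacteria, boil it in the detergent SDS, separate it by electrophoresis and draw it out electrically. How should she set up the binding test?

Her sample is also an extract, and its unnoticed ingredients could silence the one she cares about. Bacterial RNA can survive that entire ordeal and, like the masking detergent, probably ties up its partner. She could dismiss real DNA binding, and dilution would leave just as much RNA per protein.

She should digest one portion with the RNA-destroying enzymes RNase A and T1 for half an hour at 37°C, then compare increasing amounts with an undigested portion. DNA mixed with the enzymes alone checks whether they cause a shift themselves. A feeble result counts only if the protein stays dissolved and the RNA has gone. Failing that, she should try anion exchange, or wash the protein with urea on a column and refold it.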